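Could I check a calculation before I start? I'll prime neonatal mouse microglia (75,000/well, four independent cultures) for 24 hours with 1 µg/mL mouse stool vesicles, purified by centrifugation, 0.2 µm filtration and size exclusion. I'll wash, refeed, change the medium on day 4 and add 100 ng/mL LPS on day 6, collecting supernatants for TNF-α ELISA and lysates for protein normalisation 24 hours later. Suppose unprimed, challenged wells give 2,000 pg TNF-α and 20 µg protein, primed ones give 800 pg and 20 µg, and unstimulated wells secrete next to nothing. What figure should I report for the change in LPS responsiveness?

Let's put both conditions on the same scale. Unprimed wells give 2,000 pg over 20 µg, or 100 pg/µg, and primed wells give 800 over 20, or 40 pg/µg. Unstimulated secretion is negligible, so we have essentially nothing to subtract.

Could the vesicles simply have killed cells? To explain this drop, we would need to lose about 60% of them, taking protein from 20 µg to roughly 8 µg. We see no fall at all, so the survivors would have to be two and a half times larger to conceal the loss. Our 20 µg is roughly 0.3 ng per seeded cell, a plausible order of magnitude after a week in culture, with serum rinsed away before lysis. Cell loss is therefore a poor explanation.

Could the ELISA saturate? In roughly 0.2 to 0.5 mL of medium, 2,000 pg is 4 to 10 ng/mL, above many standard curves. We handle that with the usual dilution into range, and saturation would tend to shrink the difference anyway.

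So we report a 60% reduction in LPS-induced TNF-α secretion per µg of protein, from 100 to 40 pg/µg, or 0.4 times the unprimed response. We calculate that ratio within each of the four cultures and summarise those values. The result is consistent with a tolerance-like state five days after the vesicles were removed.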